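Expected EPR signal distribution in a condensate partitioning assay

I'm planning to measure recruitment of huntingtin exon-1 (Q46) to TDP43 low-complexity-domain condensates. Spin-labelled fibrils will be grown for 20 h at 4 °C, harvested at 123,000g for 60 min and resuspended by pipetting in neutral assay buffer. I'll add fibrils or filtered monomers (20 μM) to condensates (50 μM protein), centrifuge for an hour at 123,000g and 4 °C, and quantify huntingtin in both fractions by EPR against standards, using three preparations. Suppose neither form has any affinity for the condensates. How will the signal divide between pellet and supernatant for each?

The fibril signal will be almost entirely in the pellet, and the monomer signal will be mostly in the supernatant. This will look like selective recruitment of fibrils even though neither form binds.

You harvest the fibrils by pelleting them at 123,000g for an hour, so you have selected material that sediments under exactly the spin used in the assay. Pipetting disperses clumps but does not turn fibrils back into soluble protein, and polyglutamine fibrils are stable in neutral buffer. They will pellet again with or without TDP43, leaving only a little released monomer and some small fragments behind.

Monomers are too small to sediment appreciably in that time. At 50 μM protein, the condensates should occupy roughly 1% of the volume or less, so without affinity they will carry down very little monomer. Trapped liquid and any aggregation during the assay may add a small pellet signal.

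Because the fibril background is already near 100%, real binding would have almost no room to increase it. EPR standards and three preparations will give you a reproducible measurement of where the huntingtin ended up, but cannot tell you why it went there.

Run both forms without condensates to establish that background, and change the separation for the fibrils. A brief, low-speed spin could work if it collects the condensates while a fibril-only control stays suspended, which may require sonicating and preclearing the fibrils. The more direct option is confocal imaging of fluorescently labelled fibrils in unspun condensates, which would show whether they enter the droplets, coat their surfaces or remain outside.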